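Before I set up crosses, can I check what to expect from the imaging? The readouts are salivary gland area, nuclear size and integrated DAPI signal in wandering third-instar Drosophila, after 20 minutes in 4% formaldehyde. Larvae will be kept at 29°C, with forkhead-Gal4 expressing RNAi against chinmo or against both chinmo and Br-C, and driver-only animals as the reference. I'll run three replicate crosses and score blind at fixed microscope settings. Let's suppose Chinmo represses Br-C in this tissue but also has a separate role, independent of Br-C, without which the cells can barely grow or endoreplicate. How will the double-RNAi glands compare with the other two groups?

Salivary gland cells stop dividing in the embryo and then grow by endoreplication, so gland area, nuclear size and integrated DAPI all largely track the same process. Forkhead-Gal4 acts from embryogenesis onward and drives strongly at 29°C. Knocking down chinmo will both release Br-C prematurely and remove the separate growth function, and adding Br-C RNAi corrects only the first of these.

Two hairpins sharing a driver might leave some Br-C, but that could hide a rescue only if removing Br-C were enough to restore growth. Under your assumption, even complete removal would leave cells that can barely grow or endoreplicate, so residual Br-C doesn't alter the prediction.

Expect the double-RNAi glands to look much like those with chinmo RNAi alone, with a far smaller area, smaller nuclei and much lower integrated DAPI signal than the driver-only glands. Any improvement from relieving Br-C's contribution should be slight, leaving both knockdown groups well below the reference on all three measures.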